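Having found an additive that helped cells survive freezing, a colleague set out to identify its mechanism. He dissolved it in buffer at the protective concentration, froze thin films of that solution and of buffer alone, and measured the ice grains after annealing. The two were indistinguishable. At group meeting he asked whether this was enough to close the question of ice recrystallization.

It is enough to describe the additive's intrinsic activity under those conditions. However, protection occurs in a mixture containing cells, and an apparently inactive compound can inhibit recrystallization in their presence.

Before closing the question, he needs four groups run together: buffer, additive, cells, and cells with additive. The cells should be washed and equally concentrated in both groups, at his freezing density and a few densities around it. Cells alone will reveal any simple blocking of ice growth.

For at least three independent replicates, he should find G, the mean size of the ten largest crystals per field. He can then compare G(cells with additive)/G(cells) against G(additive)/G(buffer). Cell-dependent inhibition requires the first ratio to be clearly below one and clearly below the second. The interaction term in a two-way analysis of variance on log G tests that difference.

It is not known how common this behavior is. Finding it would keep the mechanism open without proving that it improves survival, whereas its absence at his freezing density would weigh heavily against it.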